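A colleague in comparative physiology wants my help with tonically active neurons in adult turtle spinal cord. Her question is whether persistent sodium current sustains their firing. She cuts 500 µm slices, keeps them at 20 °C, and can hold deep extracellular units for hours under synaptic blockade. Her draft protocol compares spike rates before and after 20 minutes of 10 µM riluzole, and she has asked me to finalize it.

The line I need to change is the 20 minutes. In thick, cool spinal slices, riluzole can leave something like a fifth of the persistent current unblocked after an hour. Her cells might keep firing on what remains, and we would wrongly dismiss the current.

I cannot just borrow the 90 minutes suggested for blocking Ih with ZD7288. Both estimates are tentative, drugs differ in speed, and turtle tissue may differ too. Waiting for the spike rate to settle will not help, because it can look settled during partial block.

Instead, I will voltage-clamp a few neurons at her depth, temperature and flow, measure leak-subtracted persistent sodium current with repeated slow ramps, and graph 1 − I(t)/I(baseline) during riluzole. We will expose slices until that curve flattens near completion and count spikes in the closing five minutes. If it stalls well short, continued firing remains inconclusive.

I will define inhibition as a drop of at least 80% from control, and add waveform tracking and equally long vehicle sessions to catch lost units and rundown.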